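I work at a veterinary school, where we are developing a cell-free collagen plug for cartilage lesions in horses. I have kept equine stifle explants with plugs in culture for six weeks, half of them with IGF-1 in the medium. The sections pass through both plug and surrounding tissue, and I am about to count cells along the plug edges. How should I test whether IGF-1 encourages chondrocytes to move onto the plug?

Pair every count with a blinded erosion grade from the same section, running from 0 for a smooth articular surface to 3 for total surface loss. Degrading cartilage apparently sheds chondrocytes onto implants, so if IGF-1 preserves matrix, controls could win simply by falling apart.

Compare groups directly, then within shared grades, treating the latter as exploratory. Higher counts support attraction best when erosion is no worse. Lower counts beside smoother cartilage suggest protection without excluding attraction. Not every lab sees this pattern, so test whether counts rise with erosion in several horses.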